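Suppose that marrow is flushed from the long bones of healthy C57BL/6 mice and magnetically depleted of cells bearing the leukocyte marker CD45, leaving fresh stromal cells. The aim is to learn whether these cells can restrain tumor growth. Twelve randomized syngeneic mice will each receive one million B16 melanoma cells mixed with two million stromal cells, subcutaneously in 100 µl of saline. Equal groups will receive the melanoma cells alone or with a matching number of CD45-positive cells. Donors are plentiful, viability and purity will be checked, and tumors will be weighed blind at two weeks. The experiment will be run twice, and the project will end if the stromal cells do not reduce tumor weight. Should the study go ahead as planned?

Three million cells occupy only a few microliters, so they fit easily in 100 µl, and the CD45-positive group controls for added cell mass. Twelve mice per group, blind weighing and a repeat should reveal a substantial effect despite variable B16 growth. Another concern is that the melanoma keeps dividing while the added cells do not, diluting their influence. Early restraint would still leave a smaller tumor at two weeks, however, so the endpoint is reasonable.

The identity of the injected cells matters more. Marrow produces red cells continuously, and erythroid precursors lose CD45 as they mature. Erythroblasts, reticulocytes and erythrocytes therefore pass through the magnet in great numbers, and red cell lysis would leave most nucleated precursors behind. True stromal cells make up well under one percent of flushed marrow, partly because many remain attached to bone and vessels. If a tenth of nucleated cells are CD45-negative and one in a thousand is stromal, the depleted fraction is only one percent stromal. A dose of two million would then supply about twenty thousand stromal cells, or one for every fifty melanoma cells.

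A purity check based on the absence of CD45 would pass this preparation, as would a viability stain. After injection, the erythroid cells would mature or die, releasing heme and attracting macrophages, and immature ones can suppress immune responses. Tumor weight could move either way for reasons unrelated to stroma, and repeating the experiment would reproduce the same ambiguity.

Composition thus affects which cells deserve credit, but the stopping rule has a separate weakness. It treats failure at two added cells per tumor cell as failure at every dose. No calculation from cell frequencies can test that assumption.

The missing information is purely observational. With fresh marrow depleted only of CD45 cells, tumor restraint can weaken as more are injected, being evident near one per ten tumor cells and absent at the planned ratio. Why this happens is unresolved, and findings vary between laboratories, so it is a risk to test with a lower-dose group.

The study should proceed as a titration, mixing one million melanoma cells with zero, 100,000, one million or two million depleted cells. Make 100,000 the main comparison, with an equal number of CD45-positive cells as its control, and confirm any effect in the second run. If a dose works, separate erythroid from stromal cells before assigning the activity. Benefit remains uncertain, and any null should be reported only for the doses tried.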